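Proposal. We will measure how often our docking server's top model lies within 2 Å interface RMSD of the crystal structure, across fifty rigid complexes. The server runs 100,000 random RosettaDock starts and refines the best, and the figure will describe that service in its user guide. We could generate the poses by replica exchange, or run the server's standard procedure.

Review. Many short searches judged against a known answer invite caution, since they can leave deep minima unvisited. When a relaxed native is used to vindicate an energy function, those missing rivals can produce a false pass, and replica exchange is needed.

Such funnels may well be missed here too. However, a pose that the server never reaches is never delivered, so it cannot alter the server's success rate. Changing the sampler would measure a different service.

Run the standard procedure with its production settings, take the top model for each complex, and report the fraction within 2 Å.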